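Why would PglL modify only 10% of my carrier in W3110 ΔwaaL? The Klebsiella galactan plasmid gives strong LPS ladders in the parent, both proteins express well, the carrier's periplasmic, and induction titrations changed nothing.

My best bet is the host's leftover O-antigen genes. W3110 makes no O-antigen because wbbL is disrupted, but the remaining cluster can suppress PglL glycosylation with Klebsiella O2 galactan even without waaL. The mechanism is uncertain, possibly competition for precursors or lipid-linked intermediates.

Delete wbbH through wbbL by lambda Red, keeping wecA, which primes the galactan. Compare both hosts with identical plasmids and induction, scoring the fraction modified and purified conjugate sugar per litre. If it stays low, consider these:

1. The site is buried or lacks context. PglL needs more than an exposed serine. Fuse the roughly 30-residue meningococcal pilin segment around Ser63 to a free terminus through a flexible linker.
2. Lipid-linked galactan is scarce in the production strain. Parental ladders don't show that the cluster survives in the knockout, where accumulating intermediates select against it. Retransform, check the plasmid, and consider deleting wecG to reduce competition from enterobacterial common antigen.
3. PglL is abundant but largely inactive. Check its sequence and whether it reaches the membrane, then try an untagged version at 25°C overnight.

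While making the deletion, run a proven acceptor, such as meningococcal PilE or a published pilin-tag fusion, beside yours. Good modification of that control implicates your carrier. If both are poor in both hosts, restore waaL in the production strain and look at LPS. A weak ladder points to supply, and a strong one to PglL.

Also blot purified carrier with anti-galactan, because long, smeared conjugates transfer poorly and 10% may be an underestimate. If nothing helps, scale up and enrich by size exclusion, or try PglS with its ComP acceptor tag.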